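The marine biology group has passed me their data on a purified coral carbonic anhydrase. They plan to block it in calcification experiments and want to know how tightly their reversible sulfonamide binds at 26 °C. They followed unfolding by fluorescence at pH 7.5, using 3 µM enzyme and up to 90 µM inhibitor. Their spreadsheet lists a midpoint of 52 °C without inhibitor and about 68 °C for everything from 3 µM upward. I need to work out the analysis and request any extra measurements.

What catches my eye is that thirty equivalents stabilize the enzyme no more than one does. An equilibrating system would keep gaining stability. A solubility ceiling could flatten the curve, but it would have little reason to coincide with the enzyme concentration. Since binding is reversible, I suspect a picomolar complex, perhaps one that releases inhibitor too slowly for the heating ramp.

A global fit would interpret all that surplus inhibitor, with no extra shift, as weaker binding. My main decision is therefore to run the model exactly through the blank and the first saturated sample. Later points will stay on the graph with zero weight.

That makes concentration critical. I'll request an active enzyme measurement and a finer series from 1.5 to 6 µM. I also need this enzyme's unfolding enthalpy ΔHu, heat capacity change ΔCp and binding enthalpy ΔHb as fixed inputs.

Working in kelvin and molar units, with T₀ for the blank and Tm for my chosen sample, I'll evaluate:

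ΔGu = ΔHu(1 − Tm/T₀) + ΔCp[Tm − T₀ − Tm ln(Tm/T₀)]

Then Ku = exp(−ΔGu/RTm), and total inhibitor Lt and enzyme Pt give Kd(Tm) = Lt/(Ku − 1) − Pt/(2Ku). Multiplying by exp[(ΔHb/R)(1/299.15 − 1/Tm)] brings that to 26 °C.

I can't assume this empirical fix transfers to coral, since it has barely been tested across proteins. I'll ask for a second titration at pH 5 to loosen binding, provided the enzyme stays folded, with fresh unfolding parameters. Both runs should yield the same intrinsic constant:

Kd,int = Kd,obs/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))]

Here pKs is the inhibitor's pKa, and pKz must be that of the coral enzyme's own zinc-bound water. If the gap exceeds about twofold, I'll label the number unconfirmed.

Last, I'll arrange calorimetry at a pH giving nanomolar affinity, perhaps 10, because near neutrality the isotherm would be too abrupt to read.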